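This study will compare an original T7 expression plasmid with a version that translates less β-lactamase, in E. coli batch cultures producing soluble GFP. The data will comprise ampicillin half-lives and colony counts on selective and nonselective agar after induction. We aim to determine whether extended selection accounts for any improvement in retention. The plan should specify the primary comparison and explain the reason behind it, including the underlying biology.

Conventional analysis would link half-life to retention, but both can improve without one causing the other. We will therefore induce both constructs with and without ampicillin, calculate retention as selective over nonselective counts, and compare the modified-minus-original gains.

The reason is established for BL21(DE3) making superfolder GFP from pET15b in LB, where omitting ampicillin leaves the gain essentially intact. The underlying biology is unknown. Reduced burden and fewer plasmid-free cells in the starter are both only candidates.

We will infer a contribution from selection if the drug-free gain is smaller, and independence from selection during expression if the gains are similar.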